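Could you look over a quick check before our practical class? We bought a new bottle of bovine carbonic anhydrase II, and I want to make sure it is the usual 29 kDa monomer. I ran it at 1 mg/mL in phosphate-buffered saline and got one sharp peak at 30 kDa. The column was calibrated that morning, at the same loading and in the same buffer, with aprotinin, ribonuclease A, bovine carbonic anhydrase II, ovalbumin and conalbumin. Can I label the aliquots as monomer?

Yes, you can. Counting subunits from elution goes wrong when a protein differs from the standards in shape, dissociates on the column, or carries a sequence change, such as an extra cysteine, that alters its assembly. Then even a whole number matching a crystal structure needs independent mass measurements at several concentrations.

Your calibration mixture, however, contains the very protein you are testing. It is a well-established monomer, and you ran it at the same loading in the same buffer. Any effect of its shape is shared by sample and reference, so the usual reading holds.

Overlay the new trace on the carbonic anhydrase peak from that morning, and confirm that the positions agree within your normal run-to-run variation. Check for an earlier shoulder or material at the void volume, which would suggest aggregates. Then divide 30 by 29, which gives one subunit.

Record the lot, buffer and loading, and label the aliquots "monomer, co-elutes with reference". You need no further measurements for this check.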